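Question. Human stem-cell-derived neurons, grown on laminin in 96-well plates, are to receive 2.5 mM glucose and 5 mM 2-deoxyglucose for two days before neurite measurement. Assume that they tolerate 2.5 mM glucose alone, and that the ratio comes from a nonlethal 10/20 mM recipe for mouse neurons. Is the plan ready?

Model answer. The medium has been validated without the burden it must carry, and mild tests understate requirements. Likewise, substance P contributes detectably to colonic nerve firing during long, strong inflation but not brief inflation, probably because little is released. Here the inhibitor supplies the burden, so glucose could become limiting and degeneration be mistaken for reduced growth.

In mouse hippocampal cultures at 1:2, death rises as absolute glucose falls, although there is less inhibitor. The cause is unproven, and for human neurons this is only a suspicion. First compare 10/20, 5/10 and 2.5/5 mM with glucose-matched mannitol controls, counting propidium iodide-positive nuclei to beyond 48 hours. Proceed with a mixture that causes no excess death and demonstrably lowers NADH/NAD+.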